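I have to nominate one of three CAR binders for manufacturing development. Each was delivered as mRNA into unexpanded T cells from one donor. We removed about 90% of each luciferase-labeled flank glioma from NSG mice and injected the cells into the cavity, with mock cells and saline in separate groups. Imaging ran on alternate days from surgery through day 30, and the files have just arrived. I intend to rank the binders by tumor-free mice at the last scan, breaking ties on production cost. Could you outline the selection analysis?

Unexpanded human T cells placed beside a tiny subcutaneous remnant can clear roughly 80–100% of tumors without any CAR. Your last scan could therefore make an inactive binder look excellent. Rank on days 2–8, when transient CAR activity should precede most background regression.

1. Check postoperative signals for comparable residual burden, using one cutoff for all groups.
2. Fix the window before unblinding the binders, using CAR expression data and the onset of mock regression. The timing rests on limited evidence from two doses of expanded cells, so yours may differ.
3. Calculate each mouse's change in log bioluminescence from its postoperative baseline, averaged across that window.
4. Estimate each binder's difference from mock, with a confidence interval, and compare the leading binders directly. Beating saline does not establish CAR activity.
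5. Confirm your choice against mock and irrelevant-CAR cells, with about 16(σ/Δ)² + 1 mice per arm. Here σ is the standard deviation of the change and Δ is the difference worth detecting.

For that confirmation, consider five days of expansion, which may reduce background clearance and graft-versus-host disease. If nothing separates early, postpone the nomination.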